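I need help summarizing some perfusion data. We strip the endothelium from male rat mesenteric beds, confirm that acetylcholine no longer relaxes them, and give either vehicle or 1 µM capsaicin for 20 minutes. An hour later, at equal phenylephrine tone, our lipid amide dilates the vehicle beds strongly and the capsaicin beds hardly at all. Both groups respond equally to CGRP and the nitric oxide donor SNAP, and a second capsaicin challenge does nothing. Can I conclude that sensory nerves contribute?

Yes, that is the reasonable reading. Capsaicin can mislead when a dilator relies on endothelial nitric oxide, because the CGRP it releases suppresses that pathway while prostanoids conceal the loss. Your beds had no functioning endothelium in either group, so that cannot explain the difference.

Go ahead with the ordinary analysis. Express each response as percentage relaxation of phenylephrine tone, subtract the capsaicin mean from the vehicle mean, and give a confidence interval. Report the failed rechallenge as evidence of desensitization, and the CGRP and SNAP responses as evidence that the muscle can still relax.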